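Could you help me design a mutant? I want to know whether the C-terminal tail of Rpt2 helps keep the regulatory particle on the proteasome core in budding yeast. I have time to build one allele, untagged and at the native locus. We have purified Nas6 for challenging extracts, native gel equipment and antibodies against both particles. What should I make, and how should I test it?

With only one allele, everything depends on whether your change really abolishes the function. Treatments meant to eliminate something often just reduce it, and what survives can be enough to decide the outcome. Soil microbiologists face this with irradiated soil, where resistant cells can persist, regrow and be counted as the strain that was added later.

Your tempting equivalent is to remove the last residue, since that displaces the carboxylate used in docking. But the docking motif is three residues long, and its tyrosine may still make contacts, although that explanation is untested. You would see intact proteasomes and attribute their stability entirely to the other subunits.

A one-residue deletion does make Rpt3 and Rpt5 mutants sensitive to Nas6, but it gives no detectable dissociation for Rpt2. So delete all three residues. The strain is viable and retains enough 26S to work with.

Prepare mutant and wild-type extracts with 1 mM ATP and 5 mM magnesium chloride, avoiding ATPγS, which masks the effect. Add 0, 0.1 and 1 µM Nas6, and look for fewer doubly capped proteasomes together with more free regulatory particle. Even the full Rpt2 deletion responds less than the other tail mutants, so be ready to go up to 10 µM, which wild type tolerates.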